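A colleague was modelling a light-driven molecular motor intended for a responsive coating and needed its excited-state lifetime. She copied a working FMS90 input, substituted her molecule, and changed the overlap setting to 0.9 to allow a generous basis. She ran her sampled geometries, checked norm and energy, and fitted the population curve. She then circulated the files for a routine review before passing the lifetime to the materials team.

Every FMS90 population curve depends on spawns that have passed two opposing tests governed by one number, omax. A new function's absolute overlap with its parent must be above omax at the spawning point. Once it has been propagated back to the start of spawning mode, its absolute overlap with each existing function must be below omax.

Her edit eased the second requirement but demanded that children be almost copies of their parents. Useful ones may have been refused, leaving the motor excited for too long. Her conservation checks cannot settle this, since an incomplete basis can conserve both norm and energy. Switching to 0.1 would simply move the rejections to the other test.

The lifetime should be held back until she has done the following.

1. She should reset omax to 0.5, within the working range of 0.4–0.6.
2. She should reassess the inherited csthresh, which could cause an even larger error. A few runs at a low value will show the motor's nonadiabatic coupling peaks, and the threshold should start spawning as each one emerges. Decreasing this setting is a valid route to convergence.
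3. She should confirm that poptospawn is at most 0.01, since values beyond roughly 0.1 can strand excited population.
4. She should use the standard optimized Gaussian widths and stay near the defaults for time step, regularization and overlap screening.
5. She should rerun her original initial conditions at 0.5, then at 0.4 and 0.6. Where populations diverge, she should count accepted children and attribute each refusal to its test. Giving the tests independent thresholds in the source would help isolate the cause.

If the new curves agree, she can report the 0.5 lifetime. A longer one from 0.9 should not be offered as an upper bound. The working range is a rule of thumb drawn from few systems, and agreement within it leaves accuracy open. An exact quantum benchmark, where affordable, would address that.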